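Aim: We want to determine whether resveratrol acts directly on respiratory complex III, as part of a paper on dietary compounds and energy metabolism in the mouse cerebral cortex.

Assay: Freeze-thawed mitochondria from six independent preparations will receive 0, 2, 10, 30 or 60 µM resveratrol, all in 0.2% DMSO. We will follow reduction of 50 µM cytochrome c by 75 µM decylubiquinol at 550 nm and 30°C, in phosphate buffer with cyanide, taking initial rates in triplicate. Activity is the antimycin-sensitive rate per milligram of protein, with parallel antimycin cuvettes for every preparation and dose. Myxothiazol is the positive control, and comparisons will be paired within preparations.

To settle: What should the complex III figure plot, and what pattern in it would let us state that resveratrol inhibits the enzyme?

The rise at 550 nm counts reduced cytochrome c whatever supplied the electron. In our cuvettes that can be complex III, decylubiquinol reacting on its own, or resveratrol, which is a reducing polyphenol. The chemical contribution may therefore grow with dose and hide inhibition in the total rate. Could it also imitate inhibition, even with an antimycin cuvette at every dose? Subtraction assumes that the chemical route runs equally fast whether the enzyme is working or blocked. Both routes draw on the same substrates, so that need not hold. If the total stayed at 100 while the background rose from 10 to 40, we would calculate a loss of one third without any slowing of cytochrome c reduction.

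The figure should therefore plot the total rate, the antimycin-insensitive rate and their difference against dose, in the same absolute units, with myxothiazol alongside. Each needs its paired change from vehicle and a confidence interval across the six preparations.

We can state that resveratrol inhibits complex III if the total and sensitive rates fall together over a stable background. A rising background under a steady total would suggest redox interference and would not establish inhibition, while movement in both could reflect a mixture. If the background rises, we should test resveratrol with the substrates and no mitochondria.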